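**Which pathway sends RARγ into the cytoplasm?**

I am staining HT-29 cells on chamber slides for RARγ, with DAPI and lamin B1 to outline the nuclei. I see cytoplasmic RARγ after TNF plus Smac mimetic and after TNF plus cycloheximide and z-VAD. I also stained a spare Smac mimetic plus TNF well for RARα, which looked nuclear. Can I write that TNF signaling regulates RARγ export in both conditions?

Your RARα stain covers only one of the two cocktails. That matters because TNF plus Smac mimetic can release RARγ alone, whereas TNF plus cycloheximide and z-VAD can release both receptors. The RARγ pictures would look alike. Lamin B1 cannot fill the gap, since lamins can remain in leaky nuclei.

Stain both receptors under both cocktails and vehicle, using the same cells and protocol at several times before rupture. Subtract background and divide integrated cytoplasmic intensity by cytoplasmic plus nuclear intensity. Compare each change with the spread among untreated replicates, then confirm by fractionating the endogenous proteins.

Give each cocktail its own conclusion. Where only RARγ moves, write "selective relative to RARα." Where both move, write "not specific to RARγ." Evidence on the cause of such joint release is thin, so check an inert nuclear reporter before calling it leakage.

Finally, try each ingredient of the selective cocktail alone before crediting TNF. Smac mimetic can suffice, which points toward cIAP inhibition. Follow that up with inhibitors and genetics.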